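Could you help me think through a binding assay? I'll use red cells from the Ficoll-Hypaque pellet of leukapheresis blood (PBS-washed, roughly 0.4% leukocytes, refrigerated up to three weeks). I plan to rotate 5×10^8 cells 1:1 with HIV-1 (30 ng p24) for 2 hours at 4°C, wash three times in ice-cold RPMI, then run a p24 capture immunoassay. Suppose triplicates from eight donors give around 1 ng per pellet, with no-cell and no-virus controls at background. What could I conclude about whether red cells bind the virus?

One nanogram of p24 represents roughly 10^7 virions, or about 3% of the input. Spread over 5×10^8 red cells, that is one virion per fifty cells, so saturation of ordinary surface sites is unlikely.

Trapped fluid deserves a look because the no-cell control has no pellet to hold it. The cells occupy roughly 45 µL. If each 1 mL wash leaves 30 µL of fluid, three washes reduce free p24 more than ten-thousandfold, to a few picograms at most. Carryover cannot reasonably supply 1 ng.

Leukocytes are the more serious competitor. At 0.4%, there are 2×10^6 per tube, and each would need to hold about five virions to explain everything. That is physically possible. However, Ficoll leaves most CD4 T cells and monocytes at the interface, and the pellet contaminants should be mainly granulocytes, which deteriorate during refrigeration. If a tenth were CD4-positive, each would need about fifty virions, which is implausible after two cold hours with this input and no productive infection. Attachment independent of CD4 is more credible, but red cells outnumber leukocytes 250 to one and offer roughly a hundred times the surface. Leukocytes would need to be about a hundred times stickier per unit area to supply even half the signal. Some contribution is likely, but it is less likely that red cells contribute nothing.

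The result would therefore show that these preparations retain about 3% of added p24, most likely reflecting real, low-level binding to red cells. Before assigning the full nanogram to them, compare a leukocyte-filtered aliquot, in which a thousandfold depletion should leave substantial signal. The assay would not identify a receptor, show that bound virus is infectious or establish binding in circulating blood.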